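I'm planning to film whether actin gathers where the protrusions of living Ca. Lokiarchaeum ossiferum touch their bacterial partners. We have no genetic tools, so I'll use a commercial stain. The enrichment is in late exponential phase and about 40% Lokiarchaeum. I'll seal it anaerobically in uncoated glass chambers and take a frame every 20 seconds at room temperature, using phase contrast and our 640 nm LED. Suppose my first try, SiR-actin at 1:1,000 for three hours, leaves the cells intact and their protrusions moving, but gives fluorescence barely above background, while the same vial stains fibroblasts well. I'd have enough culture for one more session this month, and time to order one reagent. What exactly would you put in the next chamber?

The cells stayed intact and their protrusions kept moving, so the sealing, glass and temperature seem tolerable. The fibroblasts show that the vial works. At 40% of the enrichment, Lokiarchaeum is also too abundant for good staining to have been overlooked.

The natural next move is more SiR-actin with verapamil, as for a stubborn mammalian line. If that chamber also came out dark, I would most suspect that the probe binds Lokiactin poorly. SiR-actin uses a jasplakinolide-derived ligand that fits between filament subunits, and it brightens mainly on binding. Lokiactin is far more divergent than the animal actins it was designed for, so a few altered contacts could remove both retention and brightness. That seems likely enough to shape the order.

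Efflux is less persuasive, because I have no reason to expect verapamil to block this organism's pumps, and it could disturb the movement I want to film. The archaeal membrane might slow entry, but three hours is generous for such thin protrusions. Reducing, oxygen-free medium could darken the dye under illumination, though I would then expect an initial signal that fades. A shortage of filaments fits poorly with active protrusions.

The one purchase should therefore change the part that binds actin while keeping far-red excitation. Swapping only the fluorophore would preserve the suspected problem, and phalloidin or antibodies would not enter living cells. SPY650-FastAct offers a different binding moiety intended for dynamic filaments, although its affinity for Lokiactin remains a gamble.

I would load the same live enrichment in its own anaerobic medium with SPY650-FastAct at 1:1,000 from the recommended stock, deoxygenated beforehand, without verapamil, and incubate for three hours in the dark. I would keep a small unstained portion with matching DMSO to compare background and movement at identical settings. I am fairly confident that this is a better use of the session than increasing SiR-actin, but I put the chance of a usable film at only about even.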